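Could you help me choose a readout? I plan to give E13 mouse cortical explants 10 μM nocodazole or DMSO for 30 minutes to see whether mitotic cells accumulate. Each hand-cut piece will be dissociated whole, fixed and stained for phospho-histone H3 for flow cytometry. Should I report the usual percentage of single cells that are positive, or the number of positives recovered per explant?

With any percentage, I first ask whether treatment changes the base, because a growing base can mask a growing count. That can happen with this drug when mitoses are scored per length of apical surface. The wall thins, the surface extends 1.2–1.3-fold, and density falls about a fifth. Results vary among labs, so people counting sections should measure the extension and multiply their density by it.

That artefact needs a length or area in the denominator. Your cytometer divides by cells, and spreading them apart neither adds nor removes any. Positives per explant, meanwhile, would vary with the size of each cut and with recovery. Use the ordinary percentage, with the same gates throughout and no expansion factor.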